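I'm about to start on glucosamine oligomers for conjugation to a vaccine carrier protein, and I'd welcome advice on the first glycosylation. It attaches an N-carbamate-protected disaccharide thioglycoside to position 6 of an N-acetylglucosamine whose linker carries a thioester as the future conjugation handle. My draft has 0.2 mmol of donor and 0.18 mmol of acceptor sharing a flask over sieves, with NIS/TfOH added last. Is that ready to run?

Revise it first, because that sequence delivers very little of your trisaccharide. Use p-toluenesulfenyl chloride with AgOTf, and leave the acceptor out at the start, as this promoter also performs poorly with both sugars present.

Cool the donor and sieves in dry dichloromethane to −78 °C. Add 0.6 mmol of AgOTf, wait five minutes, and add 0.2 mmol of the sulfenyl chloride. When TLC confirms complete donor consumption, introduce your acceptor slowly and warm to −20 °C over an hour. Quench with diisopropylethylamine after the acceptor disappears, and plan around a 70% yield.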